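A hasty reader, seeing binding only halved after chemical treatment of a transporter's inward-facing cysteine, concludes that the modified protein still partly works. Yet many copies may be untouched, because too little reagent crosses the cell membrane. With enough detergent to admit it, inhibition can become complete.

Whenever an agent must pass a barrier, a weak response may measure delivery more than the target's importance.

**Exercise**

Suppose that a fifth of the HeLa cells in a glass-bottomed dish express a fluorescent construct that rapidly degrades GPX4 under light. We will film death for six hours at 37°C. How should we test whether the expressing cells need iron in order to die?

**Solution**

This test also aims at something behind a membrane, where an excluded agent would achieve little. Intracellular iron corresponds to the cysteine, and a chelator to the modifying reagent. The customary choice, deferoxamine, crosses poorly, which is probably why it can protect neighbors while triggered cells die, even after eight hours of pretreatment. Their death would then seem independent of iron.

Detergent would ruin a survival assay, so change the molecule. Dilute membrane-permeable 2,2′-bipyridyl from 100 mM in DMSO to 100 µM, add it roughly 30–60 minutes before light, and keep it present. Run 0.1% DMSO as vehicle and bipyridyl in darkness for toxicity. Because findings vary between laboratories, check 100 µM deferoxamine alongside. Identify expressing cells before their tag degrades, and judge their iron dependence by whether bipyridyl rescues them.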